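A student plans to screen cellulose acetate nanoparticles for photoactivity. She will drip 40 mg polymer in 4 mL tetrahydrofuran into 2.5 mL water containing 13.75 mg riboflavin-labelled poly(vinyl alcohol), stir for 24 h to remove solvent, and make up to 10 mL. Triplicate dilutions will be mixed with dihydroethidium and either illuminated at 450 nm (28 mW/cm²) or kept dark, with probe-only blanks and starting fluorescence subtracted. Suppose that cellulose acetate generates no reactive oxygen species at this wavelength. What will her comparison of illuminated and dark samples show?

I start by asking what can absorb 450 nm light in these tubes. Cellulose acetate is inactive by assumption. I might suspect the leftover poly(vinyl alcohol), but its backbone has no appreciable blue absorption, so the polymer itself is not a credible driver. This batch carries riboflavin, however, which has an absorption maximum near 445 nm and is an efficient photosensitiser. Excited flavin makes singlet oxygen and superoxide, and it can also oxidise dihydroethidium directly.

Would enough be present? Stirring removes tetrahydrofuran, but nothing removes the stabiliser, so all 13.75 mg remains, giving about 1.4 mg/mL. I don't know the labelling level, but even 0.1% by mass would give roughly 4 μM flavin before dilution. Because flavin cycles repeatedly in aerated solution, even submicromolar amounts could oxidise measurable probe at 28 mW/cm². Attachment to the polymer and gradual bleaching might reduce the yield, but I would not expect them to abolish it.

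Next I check whether her subtractions cancel this. The dark sample contains flavin but never excites it. The probe-only blank captures the probe's own photo-oxidation but contains no flavin. Subtracting starting fluorescence removes the label's initial emission, but not product formed afterwards. The flavin chemistry therefore survives every correction. It will also increase with particle concentration, since particles and stabiliser are diluted together.

I expect her illuminated samples to show a clear, dose-dependent fluorescence rise above both the dark samples and the blanks, falsely suggesting that cellulose acetate is photoactive. She should make the particles with unlabelled poly(vinyl alcohol), which should give little or no rise above the illuminated blank, and run the labelled stabiliser alone at matched concentration to show where the signal comes from. Washing would not be enough, because some stabiliser stays on the particle surface.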